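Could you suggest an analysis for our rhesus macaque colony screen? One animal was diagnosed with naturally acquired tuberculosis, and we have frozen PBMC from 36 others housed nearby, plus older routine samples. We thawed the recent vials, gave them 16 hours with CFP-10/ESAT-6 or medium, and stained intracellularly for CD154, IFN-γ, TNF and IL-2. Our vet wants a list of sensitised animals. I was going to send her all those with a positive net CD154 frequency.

Build the list from cytokine-positive CD4 cells, and require each animal to pass both a statistical test and a fold threshold. Overnight CD154 staining can carry substantial non-specific signal, and a net value still contains background noise and any bystander activation. In people, it can flag something like half of those negative by interferon-gamma release assay (IGRA), while failing to track conversion. That evidence is slim, other laboratories report mixed results, and you will need to check whether it carries over to macaques.

1. Review the unsubtracted medium frequencies for all four markers, looking especially for high CD154.

2. Gate CD4 cells that express at least one of IFN-γ, TNF and IL-2. This is the most important change. CD154 co-expression supports a response, but cells with CD154 alone go in their own column.

3. Export positive and total CD4 counts for both wells and fit MIMOSA, a Bayesian mixture model for such paired counts. Alternatively, run a one-sided Fisher's exact test per animal and apply Benjamini–Hochberg correction across the group.

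4. List an animal when its false discovery rate is no greater than 0.01 and its antigen well reaches at least three times its medium well. With a background of 0.03%, for example, it needs 0.09% as well as significance.

5. Process known IGRA-positive and IGRA-negative macaques identically, from your colony if possible. Archived vials from animals that later converted would be particularly useful. A trustworthy readout should separate the groups and rise with conversion. Medium wells cannot replace these controls, and mycobacterial lysate cannot confirm infection because it cross-reacts with environmental mycobacteria.

6. Restrict any memory or activation profiling to responders, since those proportions retain background cells.

Tell your vet that this rule misses weak and some recent responses, so a negative call does not clear an animal. Describe CD154-only results as unresolved.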